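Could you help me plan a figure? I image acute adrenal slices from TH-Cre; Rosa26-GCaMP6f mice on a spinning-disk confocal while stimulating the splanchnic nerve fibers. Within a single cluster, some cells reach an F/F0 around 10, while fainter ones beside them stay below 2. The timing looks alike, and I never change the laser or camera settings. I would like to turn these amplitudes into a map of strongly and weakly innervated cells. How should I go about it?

The natural first move is to color each cell by peak F/F0, but that may give you a map of indicator expression. TH-Cre labeling can be patchy despite the Rosa26 locus, and your small responders are faint with normal timing, just as weak expressers would be.

Subtracting an empty region leaves each cell's own autofluorescence, A, in the denominator. If resting GCaMP contributes G and truly changes R-fold, you record 1 + (R − 1) × G/(G + A). When GCaMP supplies a tenth of the baseline, a tenfold response reads as 1.9.

Here is what I would do.

1. Start by plotting peak ratio against background-subtracted baseline. Compare cells at similar depths, since depth also affects brightness. If the small ratios gather at the dim end, put the innervation claim on hold.
2. Quantify time to peak, half-width, noise and bleaching. Noisy, fading, dim cells with unchanged kinetics favor low expression. A bright cell with a small ratio may have high resting calcium. Different kinetics, or different amplitudes at equal brightness, deserve a physiological test.
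3. Fix the slices and stain for GFP and tyrosine hydroxylase. Also image live reporter-negative slices to estimate A. Ionomycin alone won't settle this, since F0/Fmax contains A as well.
4. Build the figure around high and low basal fluorescence, with separate counts, amplitudes and kinetics. Don't merge the amplitudes or say that dim cells admit less calcium.
5. For future mapping, try Sox10-Cre and inspect several mice. It tends to label chromaffin cells much more completely, but it also labels glia in slices, so confirm which cells you are measuring.

This advice rests on sparse observations in culture, and the autofluorescence mechanism has not been tested. Your staining and negative slices will help show whether it applies in tissue.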